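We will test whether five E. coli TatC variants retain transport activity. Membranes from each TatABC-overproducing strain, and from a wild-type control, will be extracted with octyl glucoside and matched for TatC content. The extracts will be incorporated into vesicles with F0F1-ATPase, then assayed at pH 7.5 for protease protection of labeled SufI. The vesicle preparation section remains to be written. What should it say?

The unwritten step transfers proteins into new surroundings. Whatever fails to transfer takes its contacts with it, and sound proteins can then appear broken. Something similar befalls Bcl-xL when its membrane anchor is deleted: although still folded, it can lose its effect on a calcium channel, possibly because it no longer gathers at the membrane.

Here the casualty is MPIase, a glycolipid thought to draw precursors to the membrane. It seems to be recovered poorly, perhaps because of its hydrophilic glycan. Wild type and variants would all look inactive, erasing the comparison.

Your detergent is suitable, but the section must restore MPIase, even for extracts of fully active membranes.

1. Reconstitute each extract with polar lipids and F0F1, using Bio-Beads.
2. Make one batch of donor liposomes with MPIase and dioleoylglycerol, each at 25% of phospholipid.
3. Combine proteoliposomes and donors 4:1 for about 5% each. Freeze, thaw and sonicate three times, then extrude.
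4. Quantify protected SufI against input, including precursor, whose signal may remain attached after transport.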